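A health statistician would naturally assume that identical case definitions make heart attack mortality comparable between countries. But a country that bills emergency department deaths as outpatient visits drops them from its inpatient data. Its hospitals look safer because their earliest deaths go uncounted.

A microbiologist might equally trust a uniform rule of keeping only reads from the intended gene, gyrB. Yet certain food bacteria show up mainly through its relative, parE, so the rule erases most of their signal.

A consistent procedure can thus impose very unequal losses.

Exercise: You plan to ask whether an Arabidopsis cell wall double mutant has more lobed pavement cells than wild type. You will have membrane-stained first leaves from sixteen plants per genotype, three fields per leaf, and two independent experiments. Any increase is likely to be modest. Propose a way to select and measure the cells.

Solution: Some rule must admit cells to the dataset, and a rule sensitive to the outcome removes most from the group with the most extreme cases. Automated segmentation would act like the billing rule or read filter. With PaCeQuant, the uncounted cases are probably large, highly lobed cells, so even identical settings could leave the mutant looking like wild type.

Omitted deaths and reads can be retrieved from existing records, but omitted cells need fresh outlines. Alongside any automated analysis, trace all complete, in-focus cells touching each field's diagonal, blind to genotype, reaching at least 60 per genotype per experiment. Calculate area, circularity and solidity, and estimate the genotype difference by each method, treating plants as replicates. Prefer the tracings if the estimates diverge or detection depends on shape. Accept a null result only if their confidence interval rules out a meaningful increase.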